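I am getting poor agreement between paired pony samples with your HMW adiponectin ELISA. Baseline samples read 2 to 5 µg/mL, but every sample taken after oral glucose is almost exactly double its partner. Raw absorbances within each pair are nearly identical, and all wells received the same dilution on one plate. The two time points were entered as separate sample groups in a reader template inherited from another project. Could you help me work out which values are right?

The doubling almost certainly comes from the template, most likely a leftover dilution factor that is twice as large for the post-glucose group. Matching absorbances at the same dilution on one plate mean matching concentrations.

Either group could be the wrong one. Read one pair off the standard curve by hand and multiply by your actual dilution, including any pretreatment step. Whichever group matches is right, and if neither does, both need correcting.

Save the original file, enter the true factor for both groups and recalculate. If the factors already match, look for a group-specific formula or curve assignment, or export the absorbances and calculate everything outside the template. Provided your standards and controls passed, there is no need to repeat the plate.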